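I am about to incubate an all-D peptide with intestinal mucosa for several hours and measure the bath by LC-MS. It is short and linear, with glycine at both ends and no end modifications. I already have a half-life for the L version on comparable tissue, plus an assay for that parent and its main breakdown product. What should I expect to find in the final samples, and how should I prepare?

Prepare for substantial loss. Although D-peptides often resist digestion, glycine is achiral, and nearby D-residues may not stop peptidases from removing it at free ends. Set the expected half-life to twice your L value, then calculate survival as 2^(−time/half-life). After six L half-lives, only about an eighth would remain, so calibrate down to 1% of the dose.

Expand the assay to cover trimming at each end and both, since another fragment may now dominate. Support is limited and inconsistent between laboratories, so check with a pilot spanning two predicted half-lives.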